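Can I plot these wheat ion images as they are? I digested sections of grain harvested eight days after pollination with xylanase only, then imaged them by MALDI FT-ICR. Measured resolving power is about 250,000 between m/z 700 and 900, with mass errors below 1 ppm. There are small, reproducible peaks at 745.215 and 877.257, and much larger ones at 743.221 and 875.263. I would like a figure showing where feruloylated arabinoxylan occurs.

You can plot them. The usual worry with immature wheat is that abundant acetylated oligomers, your larger peaks, have M+2 isotopes about 0.01 Da above the feruloylated ions. Below a resolving power of roughly 70,000, the signals blend, and the digest needs acetylxylan esterase to uncover ferulate.

At your measured 250,000, those isotopes already form separate peaks, so another digestion is unnecessary. Extract 745.215 and 877.257 with windows of a few ppm, normalize as you normally would, and present the images as relative distributions of the released feruloylated oligomers.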